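A preliminary sign overstates success when the real task makes further demands. A gene restored to the parasite Leishmania can yield protein in culture and RNA inside the sand fly, yet, for unknown reasons, no detectable protein there. Anyone trusting the preliminary checks would blame failed rescue on the gene's insufficiency. Validation belongs where the outcome is scored.

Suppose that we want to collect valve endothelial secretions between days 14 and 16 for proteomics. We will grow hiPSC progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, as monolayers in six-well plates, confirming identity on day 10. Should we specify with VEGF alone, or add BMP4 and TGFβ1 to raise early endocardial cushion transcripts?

Cushion transcripts and day-10 staining, like the parasite's protein in culture, certify cells outside the circumstances of their use. Here the gap is time. Three-factor cultures can stain cleanly and then become mesenchymal by day 16, probably driven by the two additions. Mesenchymal secretions would be catalogued as endothelial.

Choose VEGF alone, at 100 ng/mL in E6 from day 4 right through collection. Stability is not uniform across laboratories, so stain the producing wells on day 16. Use their medium only if the cells remain cobblestoned, with PECAM1 and nuclear NFATC1 comparable to day 10.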